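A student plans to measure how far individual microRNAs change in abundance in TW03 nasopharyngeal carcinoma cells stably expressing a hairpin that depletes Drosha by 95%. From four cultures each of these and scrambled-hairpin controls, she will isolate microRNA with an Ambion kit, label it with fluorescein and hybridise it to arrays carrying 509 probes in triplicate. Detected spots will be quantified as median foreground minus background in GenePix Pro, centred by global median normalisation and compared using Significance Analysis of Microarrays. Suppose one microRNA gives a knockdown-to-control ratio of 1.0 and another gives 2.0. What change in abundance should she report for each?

Your extraction and fluorescein labelling will favour some sequences, but each microRNA is compared with itself, so those biases should largely cancel. Cross-hybridisation could blur related microRNAs or pick up primary transcripts that accumulate without Drosha, although small-RNA enrichment should remove most of those long molecules.

Median centring does much more than correct brightness here. It assumes that the typical microRNA is unchanged, yet Drosha is needed to make most of them. A stable 95% depletion should lower them broadly, and centring will erase that shared fall. Using only detected spots adds distortion as depleted species drop below background. For illustration, if the median fell to a quarter of control, your ratios of 1.0 and 2.0 would mean decreases of 75% and 50%.

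You therefore can't report either absolute change from these ratios. The microRNA at 1.0 followed the median and probably fell. The one at 2.0 rose twofold relative to the median, and may have fallen less or stayed constant, so an increase is not established. To recover the scale, add synthetic spike-ins per cell before extraction and normalise to those, provided the array has matching probes. Confirm both by RT-qPCR against a Drosha-independent reference, such as U6, checked for stability.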